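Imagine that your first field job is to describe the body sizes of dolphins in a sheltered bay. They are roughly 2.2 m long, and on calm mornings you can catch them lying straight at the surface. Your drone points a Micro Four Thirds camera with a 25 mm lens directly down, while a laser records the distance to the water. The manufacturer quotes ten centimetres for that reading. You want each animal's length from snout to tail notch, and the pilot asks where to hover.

Most of you would say low, to get more pixels on the dolphin. But look at how we obtain length: we multiply pixel count by pixel pitch and height, then divide by focal length. Get height wrong by 2%, and the dolphin is wrong by 2%.

How wrong is the height? Aircraft tilt and lasers misread water, so plan on thirty to forty centimetres. At 16 m, that costs you about 2%, while misplacing the cursor costs a few tenths of a percent and a straight animal's posture adds little. Climb to 40–50 m and you can expect half to a third of the scatter, with much the same average. The evidence is narrow, and the height error is deduced from scatter, so begin at 45 m and test it.

Here is how. Calibrate your lens, then photograph a dolphin-sized float of known length during separate hovers at several heights. Smooth false readings from the log, and correct for tilt if the laser is rigidly mounted. At each height, find the mean relative error and its standard deviation, CV.

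Now fit CV² = (s/H)² + (kpH/(fL))² + c², with all lengths in metres. You know the height H, focal length f, target length L and pixel pitch p for your recording mode. You get k, your marking error in pixels, by marking pictures repeatedly. The fit supplies s, the effective height error, and c, the variation unrelated to height.

The minimum lies at H = √(Lfs/(kp)). Suppose p is 3.75 µm and k is 2.5. An s of 0.35 m gives 45 m, whereas the manufacturer's figure gives 24 m. Stay within the heights you have tested and may legally fly, then confirm bias, spread and visible landmarks on new flights.

Be more cautious with surfacing animals, whose arching and indistinct landmarks make the benefit less clear.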